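A fluorescent knock-in is meant to report how much protein an animal makes. With LIN-28, which times worm development, the tag also slightly reduces activity. The animals look healthy, but deletions that raise expression can fail to cause the defects seen without the tag, and working regulatory sites are dismissed.

Detection tags on peptides can mislead in the same direction. The ring-forming enzyme ProcM may leave a FLAG-tagged substrate uncyclised while accepting an HA-tagged one, possibly owing to charge, and so be judged inactive. In each case, an accessory alters its carrier and a real effect goes missing.

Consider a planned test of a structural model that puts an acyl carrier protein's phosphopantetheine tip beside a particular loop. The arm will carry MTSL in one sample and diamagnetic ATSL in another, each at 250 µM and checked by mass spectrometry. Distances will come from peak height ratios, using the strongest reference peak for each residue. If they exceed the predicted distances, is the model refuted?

The inference assumes that two attachments leave their carrier in the same state, although even a small substituent can change what a flexible molecule binds. The model now risks the fate of the regulatory sites and the enzyme, which is rejection because of a label.

The route to error must be learned separately. In at least one such protein, ATSL restricts the arm and yields two long-lived forms, probably by lodging on the surface. Mass spectrometry sees one species, but the most informative NMR peaks are doubled. Even the stronger component holds only part of the signal, so the ratio can approach twice its proper value and the distance comes out too long. The model would not be refuted.

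A sound test uses reduced MTSL as the reference. Collect the paramagnetic data, including amide proton R₂ rates, and treat that very sample with five equivalents of ascorbate for two hours at 25 °C. Confirm unchanged pH, complete peak recovery and an absence of doubling relative to holo protein. Then repeat the measurements, and compare the model with Γ₂ = R₂(paramagnetic) − R₂(reduced).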